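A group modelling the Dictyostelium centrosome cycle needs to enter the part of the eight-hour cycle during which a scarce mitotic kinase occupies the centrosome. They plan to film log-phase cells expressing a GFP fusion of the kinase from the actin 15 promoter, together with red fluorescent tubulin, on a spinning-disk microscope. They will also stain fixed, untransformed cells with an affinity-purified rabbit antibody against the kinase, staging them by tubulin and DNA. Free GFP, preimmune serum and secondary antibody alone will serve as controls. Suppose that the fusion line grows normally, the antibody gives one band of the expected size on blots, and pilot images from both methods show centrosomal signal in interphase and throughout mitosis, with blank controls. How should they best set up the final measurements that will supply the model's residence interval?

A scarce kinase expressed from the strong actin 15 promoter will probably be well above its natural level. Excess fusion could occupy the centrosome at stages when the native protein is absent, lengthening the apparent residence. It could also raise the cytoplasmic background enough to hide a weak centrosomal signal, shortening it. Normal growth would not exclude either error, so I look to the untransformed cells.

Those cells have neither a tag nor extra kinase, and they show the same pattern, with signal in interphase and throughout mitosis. That helps only if the stained spot is the kinase. Preimmune serum and secondary antibody cannot test antibodies raised by the immunization, and affinity purification keeps any that bind both the kinase and another protein. A cross-reacting centrosomal protein could be too scarce to show on the blot, or could share the one band. If it were a permanent component, it would stain at every stage. Excess fusion could also give a constant spot, so the two methods could agree while both were wrong, and more images would not expose it. Permanent residence remains possible, but the model risks receiving eight hours for a visit lasting minutes.

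I would therefore take the interval from a line with mNeonGreen knocked into the endogenous gene, with no added promoter, which needs neither excess protein nor an antibody. If it is dim, a tandem tag adds light without adding kinase. After confirming the insertion by PCR and checking that growth and mitotic duration match the parent, they should film it with red tubulin, starting in interphase, and time arrival and departure in each cell. Stages without signal should be reported as having no detectable kinase.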